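A microscopist timing fluorescence decay in the retina naturally assumes that a good fit means a dependable lifetime. Yet summing each cell's photons gives longer lifetimes than fitting small patches, possibly because sparse counts miss the slow tail. Both methods pass their fit checks. A method's own diagnostics can miss an offset that it carries every time.

**Worked case**

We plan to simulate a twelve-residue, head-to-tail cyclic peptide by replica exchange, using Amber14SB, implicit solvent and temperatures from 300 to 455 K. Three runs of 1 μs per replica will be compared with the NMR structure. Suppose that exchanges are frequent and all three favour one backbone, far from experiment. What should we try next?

Frequent exchanges and matching repeats are, like the fit checks, evidence from inside one method. Whatever that method cannot reach, every repeat misses. In slightly smaller rings, leaving a conformation can require neighbouring ψ angles to flip together, and with Amber14SB even 455 K can be too cool. For twelve residues this is only a suspicion, but a shared trap would inflate the wrong cluster and make the solvent model look guilty.

Unlike the lifetime offset, trapping leaves a direct trace. Identify the backbone angles that differ from experiment and follow them over time. Absent or one-way transitions mean that the populations have not equilibrated, however well the runs agree. Next, raise the top temperature with force field and solvent fixed. If the cluster shrinks at 300 K, trapping is implicated. In separate runs, try simulated tempering and substitute Amber96 ψ parameters. Question the model's equilibrium preferences only if the cluster remains dominant despite repeated crossings in both directions.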